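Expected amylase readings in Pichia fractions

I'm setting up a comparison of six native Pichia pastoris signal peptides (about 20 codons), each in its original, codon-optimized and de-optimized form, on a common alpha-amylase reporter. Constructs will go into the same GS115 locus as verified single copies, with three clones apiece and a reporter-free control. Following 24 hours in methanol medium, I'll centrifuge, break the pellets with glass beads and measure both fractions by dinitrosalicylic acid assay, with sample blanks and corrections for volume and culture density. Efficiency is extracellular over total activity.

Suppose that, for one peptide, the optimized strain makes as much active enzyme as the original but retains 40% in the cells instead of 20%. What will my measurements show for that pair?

The dinitrosalicylic acid assay measures reducing sugar released from starch, so within its linear range the signal tracks active amylase in each fraction. Your sample blanks remove sugars already in the medium or lysate, and the reporter-free strain accounts for host activity. Correcting for volume and density then puts both fractions on the same basis.

Twenty codons is only a few percent of an amylase gene, which might seem too little recoding to register. However, those codons encode the segment that directs the protein into the secretory pathway, so their influence need not scale with their length. More decisively, length could only bear on whether a difference arises, and you have supposed that retention does double. The assay counts activity wherever the enzyme ends up, and the mature enzyme has the same sequence in both strains, so the unchanged remainder of the gene dilutes nothing. With single copies at one locus, a shift of this size should be visible across three clones at ordinary assay precision.

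You will see equal total activity per unit of culture density. Setting that total to 100, the original strain will give about 80 in the supernatant and 20 in the pellet, and the optimized strain about 60 and 40. The optimized strain will thus show a quarter less extracellular activity and twice the cellular activity, with a secretion efficiency of about 60% against 80%.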